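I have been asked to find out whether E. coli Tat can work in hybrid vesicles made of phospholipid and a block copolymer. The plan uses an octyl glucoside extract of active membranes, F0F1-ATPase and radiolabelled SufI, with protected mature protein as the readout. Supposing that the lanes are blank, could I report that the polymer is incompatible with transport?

I would be changing two things, introducing a new environment and taking away the old one. Molecules often rely on those around them for extra grip or the right shape, so separation alone can silence them. I remember that a nanobody against the histone pair H2A–H2B can give blank lanes with each histone singly, leading one to dismiss its true target.

Here the absent companion would be MPIase, an inner-membrane glycolipid. Even in plain phospholipid, Tat reconstituted from active extracts with F0F1 does essentially nothing until MPIase is supplied. I could therefore condemn the polymer for a failure that would have happened anyway.

I first need a working polymer-free control. I will fuse in MPIase/diacylglycerol liposomes by three freeze, thaw and sonication cycles, aiming at 5% of final phospholipid for each. I do not know whether hybrids will fuse or respond similarly, so I will verify incorporation and a proton gradient, then compare both vesicle types with and without MPIase. Throughout, I will quantify protease-protected precursor, because SufI may get inside with its signal peptide intact.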